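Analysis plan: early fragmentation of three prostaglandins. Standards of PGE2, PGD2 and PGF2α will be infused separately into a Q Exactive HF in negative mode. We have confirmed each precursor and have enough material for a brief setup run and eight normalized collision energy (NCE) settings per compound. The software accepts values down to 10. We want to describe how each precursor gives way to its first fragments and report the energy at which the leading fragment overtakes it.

We will not crowd settings near 10. On this instrument, mediator spectra often barely change below about NCE 18, so those settings would probably repeat one spectrum, even for fragile compounds.

The setup run will compare replicate scans at 10, 18 and 20 for each standard. If 10 and 18 agree within scatter and 20 differs, we will acquire at 10, 18, 20, 22, 24, 27, 32 and 40. If 10 and 18 differ, we will add lower points. If all three agree, we will seek the plateau's edge higher up and move the closely spaced settings there.

Ions will be extracted within 5 ppm and divided by their scan's summed intensity. Each will be fitted with a shifted, scaled log-normal curve, omitting points below the edge. Its four parameters require at least five distinct energies, with the whole plateau counting as one. Residuals will be inspected for misfit at both ends.

Predictions will be reported only above the edge. Where a fragment already exceeds its precursor on the plateau, the crossover will be recorded as unresolved.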